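After three days in a well with tumor cells, some T cells show no measurable multiplication. Yet test them for killing, and they destroy that same tumor. Division possibly needs extra stimulation that the tumor doesn't supply, so a proliferation screen throws away useful cells.

Now take bacteria selected to make more of an enzyme. You watch a fluorescent marker beside its gene to spot duplications. But the copied stretch needn't include the marker, so some amplified clones look unchanged. In each case we've asked for two things and read failure as absence of the first.

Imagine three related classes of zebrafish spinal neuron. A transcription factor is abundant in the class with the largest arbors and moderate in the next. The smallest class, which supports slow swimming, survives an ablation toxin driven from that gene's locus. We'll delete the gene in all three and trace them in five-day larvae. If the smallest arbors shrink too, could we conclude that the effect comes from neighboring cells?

We couldn't. Expression is our killing ability, our extra gene copy, and dying is the additional demand. The mechanisms differ, but again we'd undercount positives, and we might invent a signal between cells.

A survivor can express enough of a gene to need it. In mouse retina, cells spared by Brn3b-driven toxin, probably through a sublethal dose, still shrink upon deletion, and the behavior they support weakens. In fish that's only a suspicion. So measure background-subtracted in situ signal in the smallest class, with knockout tissue for comparison. If transcript is there, delete the gene in that class alone. Direct dependence should show as smaller arbors, and perhaps poorer slow swimming, so score how well the larvae swim.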